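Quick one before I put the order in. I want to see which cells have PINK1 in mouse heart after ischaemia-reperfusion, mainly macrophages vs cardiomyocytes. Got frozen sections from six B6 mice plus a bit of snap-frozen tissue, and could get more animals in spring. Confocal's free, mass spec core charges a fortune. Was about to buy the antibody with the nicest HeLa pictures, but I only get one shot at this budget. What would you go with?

I'd skip the antibody and buy RNAscope probes. Endogenous PINK1 is scarce in mouse tissue, and HeLa pictures usually show overexpression or drug-induced accumulation.

1. Multiplex Pink1 with Cd68 for macrophages and Tnnt2 for cardiomyocytes, adding WGA for cell borders.
2. Pilot on one heart with positive and negative control probes. Put Pink1 in far-red, since injured myocardium autofluoresces.
3. Compare infarct, border and remote zones, counting dots per cell area and averaging per mouse.

This shows which cells express the gene, but PINK1 is largely regulated by protein stabilisation. If activity is your real question, spend the money on phospho-Ser65 ubiquitin detection instead, trying your snap-frozen tissue by blot first. In spring, add shams and Pink1 knockouts, and blot isolated cardiomyocytes and pooled sorted macrophages. Mass spec can wait.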